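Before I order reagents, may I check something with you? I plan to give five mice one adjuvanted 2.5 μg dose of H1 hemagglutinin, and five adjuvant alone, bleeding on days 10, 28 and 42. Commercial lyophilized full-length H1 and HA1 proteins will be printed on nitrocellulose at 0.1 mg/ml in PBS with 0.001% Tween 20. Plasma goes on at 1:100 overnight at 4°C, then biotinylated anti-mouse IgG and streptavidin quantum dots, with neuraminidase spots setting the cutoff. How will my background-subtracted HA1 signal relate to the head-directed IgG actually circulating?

It should be a reasonable relative measure of circulating head-directed IgG, rising with antibody amount and affinity until the spots saturate. Could the printed HA1 be misfolded enough to hide the response? Most of it would have to lose its shape, and that seems unlikely. The head folds largely independently and is stabilized by disulfides, while PBS with a trace of Tween is gentle. You'll miss some antibodies, particularly those spanning neighbouring heads in the trimer, but a polyclonal response covers many epitopes, and every sample meets the same preparation. I'd order HA1 matching your immunizing strain and expect signal to climb from day 10 to 28, with controls near background.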